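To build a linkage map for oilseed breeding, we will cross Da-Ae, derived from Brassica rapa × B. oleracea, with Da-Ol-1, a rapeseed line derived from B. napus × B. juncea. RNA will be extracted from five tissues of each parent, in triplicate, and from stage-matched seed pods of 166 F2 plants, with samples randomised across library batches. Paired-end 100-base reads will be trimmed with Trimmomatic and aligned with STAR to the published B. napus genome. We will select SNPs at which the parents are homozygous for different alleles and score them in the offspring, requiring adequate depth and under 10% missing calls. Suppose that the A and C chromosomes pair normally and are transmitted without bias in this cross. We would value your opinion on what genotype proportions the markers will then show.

With normal pairing and transmission, each F1 plant passes on either allele equally often, and the A and C chromosomes each segregate as diploid pairs. What remains is whether pod RNA reports those genotypes faithfully.

Pods contain next-generation embryos as well as maternal tissue. However, the walls and seed coats carry the F2 genotype, and pooled selfed seeds reproduce its allele balance. Outcrossed seeds would have to supply a substantial share of the RNA to alter calls, which is unlikely in young or bagged pods. Unequal allele expression could also make heterozygotes look homozygous, but at adequate depth this needs a strong imbalance and should affect a minority of genes.

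At alignment, any B-genome sequence retained in Da-Ol-1 could be lost or placed on related A or C genes. Lost B reads do not change the calls at A and C loci. Misplaced reads, including those exchanged between A and C, usually make a parent look heterozygous, so your parental filter removes most such sites. A line bred back to rapeseed type probably retains little B sequence anyway, so I would expect local artefacts at most.

The markers should therefore segregate about 1:2:1 for Da-Ae homozygotes, heterozygotes and Da-Ol-1 homozygotes, or roughly 42, 83 and 42 of your 166 plants. Sampling alone gives standard deviations of about six plants per class. Isolated markers that depart sharply from their neighbours are probably scoring errors and can be dropped.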